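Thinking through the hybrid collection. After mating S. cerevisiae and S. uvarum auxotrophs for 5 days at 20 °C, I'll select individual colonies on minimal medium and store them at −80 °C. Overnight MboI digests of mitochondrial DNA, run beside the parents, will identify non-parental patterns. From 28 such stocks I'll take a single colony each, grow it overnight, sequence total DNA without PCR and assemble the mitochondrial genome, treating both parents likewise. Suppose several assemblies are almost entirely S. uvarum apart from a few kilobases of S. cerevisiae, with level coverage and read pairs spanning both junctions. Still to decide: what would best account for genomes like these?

A yeast zygote receives mitochondria from both parents. These fuse, and their genomes can recombine before segregating into buds, so a mostly S. uvarum molecule carrying a short S. cerevisiae tract is a biologically expected product.

One concern is that a culture could contain several mitochondrial genomes, missed by the digest and merged by the assembler into a false recombinant. That would require a substantial mixture to persist until sequencing. Yeast mitochondrial genotypes usually sort out within roughly twenty divisions, and these lines have passed through a selected colony, storage and a second single colony, amounting to forty or more. A mixture would also tend to give coverage steps and competing sequences across the tract. Level coverage and read pairs spanning both junctions instead indicate physically joined DNA, and omitting PCR removes the main source of artificial chimeras. A rare minority genome could remain, but it would not explain the dominant assembly.

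Another possibility is that the S. uvarum parent already carried an introgressed segment, or that a nuclear copy of mitochondrial sequence entered the assembly. The sequenced parents directly test the former, and a nuclear copy would normally have far lower depth than the surrounding mitochondrial DNA.

The best explanation is therefore true recombination between the parental mitochondrial genomes after mating, followed by segregation to a single type, with a short S. cerevisiae tract transferred into an S. uvarum backbone. Gene conversion and a double exchange would leave much the same product. If tracts in independent hybrids cluster around a mobile intron or homing endonuclease gene, such as those in COX1 or near COX2, endonuclease-initiated conversion with flanking sequence is the likely route. Mapping the junctions against both parents would help distinguish that from general homologous recombination.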